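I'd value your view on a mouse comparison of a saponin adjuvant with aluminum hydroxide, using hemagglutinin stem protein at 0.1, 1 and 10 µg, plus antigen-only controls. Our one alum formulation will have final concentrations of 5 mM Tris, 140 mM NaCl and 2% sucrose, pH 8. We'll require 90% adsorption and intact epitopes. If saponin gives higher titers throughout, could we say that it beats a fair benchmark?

I always hesitate when a comparator is approved on a preliminary sign, since later stages can fail unseen. In hot conditions, mosquitoes can carry malaria cysts in the gut without ever becoming infectious.

The corresponding trap for this protein is alum with very little salt, which adsorbs it well but raises little antibody, handing the competitor an easy win. Your final mixture, however, contains 140 mM NaCl. That is the condition in which this antigen on alum works well in mice, and the one to choose for a single alum formulation.

Go ahead as designed. A clear advantage across doses would support saying that saponin raises more antibody than a fair alum benchmark, for this antigen and schedule.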